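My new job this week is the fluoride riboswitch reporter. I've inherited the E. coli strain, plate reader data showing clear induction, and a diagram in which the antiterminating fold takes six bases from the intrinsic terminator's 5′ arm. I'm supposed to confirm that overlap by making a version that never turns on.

Flipping all six pairs across the stem is tempting, but even four by the loop might cripple a perfectly paired terminator and leave the cells bright. Evidence for that cutoff is thin, so I'll find mine. I'll accumulate flips singly from each end, and test every hairpin, wild type included, with the aptamer and upstream antiterminator strand removed. Only mutants that still terminate like wild type count. Among those, I want the smallest from each end whose complete switch stays dark with and without fluoride.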